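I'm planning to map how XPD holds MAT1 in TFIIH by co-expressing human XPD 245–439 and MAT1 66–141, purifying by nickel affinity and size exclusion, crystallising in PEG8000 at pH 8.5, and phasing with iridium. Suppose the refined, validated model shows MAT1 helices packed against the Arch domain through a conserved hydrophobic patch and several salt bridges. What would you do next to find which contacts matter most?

A crystal structure shows which residues touch, but binding energy is usually concentrated in a few of them, so ranking contacts takes mutagenesis. Fragments can pack artificially, but the Arch domain is a self-contained fold, and a conserved hydrophobic interface in a complex that survives size exclusion is very unlikely to be a lattice accident. I would design mutants directly from your model.

Rank residues by buried area and conservation, then choose roughly six to ten across both partners. Change the hydrophobic residues to alanine, adding a charged substitution at the centre of the patch, and reverse the charges in the salt bridges. Include a distant surface mutation as a control. Screen by co-expression and nickel pull-down, confirm folding by circular dichroism or thermal melting, and measure affinities by ITC or SPR where the partners purify separately.

Expect the central hydrophobic residues to matter most. Rescue by a compensating charge swap would support a specific salt bridge. Finally, put the strongest well-folded mutants into full-length proteins and measure MAT1 association, helicase activity, transcription and repair.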